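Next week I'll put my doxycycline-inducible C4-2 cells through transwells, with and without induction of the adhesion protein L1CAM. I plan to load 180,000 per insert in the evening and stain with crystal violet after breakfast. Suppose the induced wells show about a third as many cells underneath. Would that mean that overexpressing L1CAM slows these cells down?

I couldn't conclude that. With extra L1CAM, C4-2 cells cross less than controls in crowded, long assays, probably by holding each other back, yet cross more in sparse, short ones.

So I need both: 2 × 10⁵ cells for 16 hours and 2 × 10⁴ stopped early, in 24-well, 8 µm inserts. I'll pilot both groups for a countable early stop and divide each induced count by its own uninduced control. If the ratios conflict, I'll present both as condition-dependent and track individual cells before writing anything about speed.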